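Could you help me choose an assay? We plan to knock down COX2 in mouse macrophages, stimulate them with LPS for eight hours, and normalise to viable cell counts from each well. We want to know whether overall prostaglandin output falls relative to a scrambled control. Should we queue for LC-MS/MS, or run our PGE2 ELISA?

Cell loss after transfection is the obvious worry, but your viable counts cover that.

More interesting is that one signal may have several contributors, which inflates whichever one gets the credit. In diluted benzene-degrading cultures, for instance, nitrite overstates early benzene consumption, probably because other microbes are feeding on vitamins. Likewise, a PGE2 ELISA can read notably above LC-MS/MS in activated macrophage supernatants, probably by detecting other cyclooxygenase products. Laboratories differ on this, so anyone needing an absolute concentration should check against isotope-dilution LC-MS/MS.

That error matters when the answer depends on PGE2 specifically. You are asking about overall output, and the suspected contributors all lie downstream of the enzyme you are reducing. Their decline is part of your answer.

Use the ELISA. Run knockdown and control supernatants on the same plate, normalise as planned, and report the change as a relative prostaglandin readout.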